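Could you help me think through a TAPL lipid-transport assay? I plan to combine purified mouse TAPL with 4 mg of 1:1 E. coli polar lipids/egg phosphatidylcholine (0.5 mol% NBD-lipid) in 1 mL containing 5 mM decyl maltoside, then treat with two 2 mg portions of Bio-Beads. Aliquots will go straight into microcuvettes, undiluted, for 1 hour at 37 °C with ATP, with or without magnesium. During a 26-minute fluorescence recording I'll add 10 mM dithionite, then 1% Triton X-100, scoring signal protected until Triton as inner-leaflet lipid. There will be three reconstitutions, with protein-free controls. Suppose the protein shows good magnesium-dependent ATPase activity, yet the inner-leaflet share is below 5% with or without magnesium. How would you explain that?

Sealed unilamellar liposomes should protect roughly half their label, so I first wonder whether dithionite is reaching both leaflets. It does cross intact bilayers slowly, but that usually gives a fast drop followed by a gentle drift. Losing nearly everything within 26 minutes needs a much poorer barrier.

Could TAPL have emptied the inner leaflet? That should require magnesium. Besides, external ATP reaches outward-facing nucleotide-binding domains, so an exporter should move lipid inward.

That takes me to the detergent. One millilitre of 5 mM decyl maltoside contains about 2.4 mg. Bio-Beads bind roughly 0.1 mg of such detergent per mg, so 4 mg of beads removes only about 0.4 mg. That leaves around 4 mM, against a critical micelle concentration near 1.8 mM and about 5 mM lipid. Even twice that capacity would leave over 3 mM, and nothing is diluted before the reading. I would expect detergent-laden, leaky vesicles, possibly alongside mixed micelles. TAPL can hydrolyse ATP in either, so good ATPase activity says nothing about sealing.

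My explanation is therefore that too little detergent was removed to form sealed liposomes. Dithionite reaches almost all the NBD, and the value below 5% tells you nothing about leaflet distribution or transport. Your protein-free controls should be similarly unprotected. I would repeat the reconstitution with roughly 100 mg of wet beads per mL, in each of two or three changes including one overnight, then pellet the vesicles and resuspend them in detergent-free buffer. Before comparing magnesium conditions, I would confirm that both preparations, without ATP, hold a plateau of roughly 40 to 50% until Triton is added.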